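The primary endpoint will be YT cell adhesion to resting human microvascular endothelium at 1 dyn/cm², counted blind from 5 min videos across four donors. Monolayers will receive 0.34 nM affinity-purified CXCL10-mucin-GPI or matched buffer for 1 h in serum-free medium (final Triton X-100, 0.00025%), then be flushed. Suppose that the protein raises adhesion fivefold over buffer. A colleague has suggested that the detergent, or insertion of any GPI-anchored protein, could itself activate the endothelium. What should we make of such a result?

The detergent is the easier concern to size. Triton at 0.00025% is about 4 µM, roughly sixtyfold below its critical micelle concentration, and it is present in both arms before being flushed away. The protein could carry some extra bound detergent, but even a hundred molecules per protein would add only about 0.03 µM. Its effect should therefore cancel.

Anchor insertion doesn't cancel, because the buffer has no anchor. However, 0.34 nM is about 2×10^11 molecules per ml, and only a fraction will insert. Even a rough, generous estimate of 10^5 per cell is tiny beside about a billion or more membrane lipids. GPI-linked signalling generally needs clustering or ligation, so sparse insertion alone is an unlikely source of a fivefold rise.

A copurified activator such as endotoxin would also be missing from the buffer. But serum-free medium blunts the endothelial response to endotoxin, and one hour is early for substantial new E-selectin, VCAM-1 or ICAM-1. By contrast, displayed CXCL10 can activate integrins on CXCR3-bearing cells within seconds, allowing arrest on existing ligands at this low shear.

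I would take the result as a real increase in adhesion caused by the anchored construct, most likely through its presentation of CXCL10. Your colleague's alternatives are unlikely to explain it at these doses and times. Blocking CXCR3 on the YT cells or adding an irrelevant GPI protein would confirm the mechanism, while a claim about the mucin stalk specifically would need a stalkless comparison.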